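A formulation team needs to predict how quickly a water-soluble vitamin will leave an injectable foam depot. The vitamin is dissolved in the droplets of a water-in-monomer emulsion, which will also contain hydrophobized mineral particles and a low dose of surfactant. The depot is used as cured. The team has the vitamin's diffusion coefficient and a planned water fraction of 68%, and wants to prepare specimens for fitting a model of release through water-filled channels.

The preparation follows from how those channels form.

1. Each droplet becomes a pore, but channels exist only where the films between droplets open. Water fraction alone therefore cannot predict release.
2. Particle shells tend to keep those films intact, so some surfactant must reach the interface.
3. Surfactant present initially can prevent a stable emulsion, probably by changing particle wettability. The particles should therefore anchor first.
4. Once all the water is incorporated, a small dose may barely penetrate the shells, leaving the vitamin enclosed. The surfactant should therefore arrive while fresh interface is still to be made.

Both conditions are met just before the final water addition. For oil volume V, the water required is V × 0.68/0.32, or three portions of about 0.71V. Shake two successively into the particle dispersion, add surfactant diluted in an equal mass of monomer, and shake in the third before curing. Centrifugal mixing may not produce an emulsion here.

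This mechanism is unproven, and success varies among labs. Confirm windows in fractured specimens by electron microscopy before fitting any release curve.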